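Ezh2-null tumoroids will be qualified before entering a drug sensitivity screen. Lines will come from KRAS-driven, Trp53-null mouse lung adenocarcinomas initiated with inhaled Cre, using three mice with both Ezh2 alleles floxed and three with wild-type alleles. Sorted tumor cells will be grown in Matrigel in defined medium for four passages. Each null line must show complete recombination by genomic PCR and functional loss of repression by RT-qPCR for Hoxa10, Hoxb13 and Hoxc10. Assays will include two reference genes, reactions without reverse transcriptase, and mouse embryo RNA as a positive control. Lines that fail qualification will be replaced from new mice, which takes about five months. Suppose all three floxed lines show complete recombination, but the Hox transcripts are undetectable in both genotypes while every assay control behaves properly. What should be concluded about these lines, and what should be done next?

The two qualification tests measure things several steps apart. Genomic PCR tells me that the floxed sequence is gone. A Hox transcript will appear only if that deletion removes enough repression and the cell also has the means to activate the gene. The embryo RNA shows that the assays work, and the reference genes show that the tumoroid RNA is usable, so I accept that the transcripts are absent or very scarce. Overgrowth by cells that escaped Cre is unlikely given complete recombination.

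Would a true null necessarily express these genes? Hoxa10, Hoxb13 and Hoxc10 belong to posterior body programs, and lung-derived cells in defined medium may lack their activators or keep them silent through DNA methylation. Removing EZH2 also leaves its partners EED and SUZ12 available to assemble with EZH1. That enzyme is weaker, but if the deletion slows division, it has longer to restore methylation between rounds of replication. Hox clusters are among the strongest Polycomb targets, so they could stay repressed even while H3K27me3 falls across most of the genome. Leftover EZH2 protein is a poor explanation after tumor growth and four passages.

Silence in both genotypes therefore fits a successful deletion quite well, and finding it in three independent lines points toward shared biology. If I enforced the Hox criterion, I would probably spend five months making lines that failed identically. Any replacement that passed might have an unusual differentiation state, which could then influence drug sensitivity and be mistaken for an effect of Ezh2 loss.

I conclude that these lines are very likely null, although functional loss remains unproven and I cannot say which mechanism keeps the genes silent. I would keep them and replace the Hox requirement, documenting why, with an immunoblot of all six lines for EZH2 and for H3K27me3 relative to total H3. Lines lacking full-length EZH2 and showing a marked fall in the modification should enter the screen, even if some methylation remains.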